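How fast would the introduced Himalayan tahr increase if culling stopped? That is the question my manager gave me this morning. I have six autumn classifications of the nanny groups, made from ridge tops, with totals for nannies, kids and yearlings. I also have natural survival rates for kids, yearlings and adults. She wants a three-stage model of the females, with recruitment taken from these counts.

Understating recruitment would make a pause look safer than it is, and kids per nanny could do exactly that. Distant yearlings of both sexes resemble nannies, and having a yearling total doesn't tell me how many were misfiled each autumn.

I'll merge the columns, so that each survey gives R = kids / (nannies + all yearlings). This deliberately dilutes the ratio, and the model has to reverse the dilution. Daughters equal 0.5 × R × (adult females + 2 × yearling females), all at one census. The yearlings aren't mothers. They appear once for themselves and once for the males in my denominator.

On paper, 90 nannies, 30 yearlings split evenly and 60 kids give R = 0.50. The rebuilt total of 120 returns all 60 kids, whereas nannies alone return 45.

Using next autumn's R, my top-row entries are R × kid survival, 0.5 × R × yearling survival and 0.5 × R × adult survival. Kids carry the double weight because they become the yearlings.

If independent observations show that young males leave these groups early, the multiplier becomes one plus yearling males per yearling female.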